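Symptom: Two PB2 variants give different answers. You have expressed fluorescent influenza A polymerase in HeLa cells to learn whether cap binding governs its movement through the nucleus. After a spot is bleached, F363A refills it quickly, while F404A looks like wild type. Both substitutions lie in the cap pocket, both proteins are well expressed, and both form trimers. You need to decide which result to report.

Most people first image more cells, or trust the mutant that shows an effect. Neither reveals which contacts have changed. F363A loses most RNA polymerase II (Pol II) association despite assembling normally, so its roughly fourfold faster movement does not isolate cap binding. F404A keeps that association, but it may also keep cap-dependent activity, on which labs disagree.

1. Test your own constructs against wild type for cap-dependent transcription and direct cap binding. A minigenome reporter alone is indirect. If F404A is still active, its normal mobility excludes nothing. Consider H357A/E361A, which assembles and lacks reporter activity, but whose Pol II binding and mobility you must establish.
2. Affinity-purify each complex through tagged PB1. Probe for PA, PB2 and serine-5-phosphorylated Pol II, and compare Pol II per recovered complex across replicates. Use endogenous Pol II, since its isolated C-terminal domain may miss contacts. Base your answer only on mutants that preserve this association.
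3. Place GFP on PB1. Image wild-type trimer, mutant trimer and PB1-GFP with PA alone, which is your fast reference. Tagging PA separates the curves less well.
4. Bleach about 1.4 µm² and collect frames every 0.4 seconds for roughly 30 seconds. Sample about 30 cells across three transfections.
5. Normalize (spot − background)/(reference − background) to its prebleach mean. Estimate apparent diffusion as 0.22w²/t½, where w is the radius of a uniform circular spot and t½ is the half-recovery time. Look for very fast cells, which may be missing a subunit.

If F404A passes the first two steps and still moves normally, report that cap binding is probably not a major influence on bulk mobility. A small active fraction could still behave differently. The expectations above come from 293T cells, so rely on your own HeLa controls.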